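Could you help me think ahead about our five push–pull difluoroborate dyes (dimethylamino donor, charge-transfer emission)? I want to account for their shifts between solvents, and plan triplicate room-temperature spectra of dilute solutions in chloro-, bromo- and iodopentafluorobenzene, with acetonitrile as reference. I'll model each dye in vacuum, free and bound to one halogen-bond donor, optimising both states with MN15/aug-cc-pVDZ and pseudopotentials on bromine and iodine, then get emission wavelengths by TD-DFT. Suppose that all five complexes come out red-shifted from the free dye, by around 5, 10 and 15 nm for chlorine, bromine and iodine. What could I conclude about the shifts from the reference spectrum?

Your calculation and experiment use different baselines. The calculation compares a complex with the free dye in vacuum, whereas the experiment compares a halopentafluorobenzene solution with acetonitrile. Omitting bulk solvent might roughly cancel among the three halobenzenes, whose dielectric constants are all around 4–6, although their polarisabilities differ. It cannot cancel against acetonitrile, at about 37.

Acetonitrile strongly stabilises a charge-transfer excited state. For dyes like yours, the extra red shift over a weakly polar solvent is often, roughly, several tens of nanometres. It only needs to exceed 5–15 nm to reverse your predicted sign.

You could therefore conclude that one halogen bond red-shifts emission in the model, in the order Cl < Br < I, but that would give you neither the size nor the direction of the shifts from your reference. I would expect all three solutions to emit to the blue of acetonitrile, with the iodo solvent probably least blue-shifted. To account for that, model the free dye in continuum acetonitrile and both free and bound dye in each halobenzene, using state-specific excited-state solvation. Adding hexafluorobenzene as an experimental reference would better isolate the halogen-bond contribution.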